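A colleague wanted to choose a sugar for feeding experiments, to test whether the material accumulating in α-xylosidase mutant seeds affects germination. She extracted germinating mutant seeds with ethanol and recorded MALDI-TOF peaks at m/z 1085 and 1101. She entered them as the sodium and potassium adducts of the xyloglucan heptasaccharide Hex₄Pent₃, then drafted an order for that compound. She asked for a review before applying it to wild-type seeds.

The order should wait, because the purchased sugar may represent only part of what accumulates. Free xyloglucan oligosaccharides in such seeds can be substantially oxidized. An oxidized sodium adduct at 1101.333 and an unmodified potassium adduct at 1101.312 merge in routine MALDI-TOF. If she feeds only the unmodified sugar and sees no effect, she may have left a major product untested.

She should dry some extract, redissolve it in water, and analyze it by LC with high-resolution negative-mode electrospray. Unmodified Hex₄Pent₃ gives [M−H]⁻ at 1061.341, whichever metal it carried in MALDI. An oxidized form remains 15.995 Da heavier, at 1077.336. She should fragment that ion and look for 941. This loss of 136 Da, replacing the normal 120 Da cross-ring loss, locates the extra oxygen on the reducing-end residue. An unmodified standard taken through the extraction will reveal oxidation caused by handling.

If the seeds contain both forms, her feeding design should address each, or limit its conclusion to the one supplied. The biological role of the oxidized form is unknown.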